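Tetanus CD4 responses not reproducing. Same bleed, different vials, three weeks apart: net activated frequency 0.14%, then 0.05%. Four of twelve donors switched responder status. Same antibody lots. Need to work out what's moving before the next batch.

My best bet is vial or thaw variation, since whole toxoid depends on monocytes surviving to present it. I'll compare viability, recovery, monocyte fraction and rest time between runs. A normal SEB response won't clear this, because SEB needs no processing.

First, though, I'll regate both runs together and separate stimulated from unstimulated values. Higher background points to medium, serum or handling. A lower stimulated signal points to cells or ageing antigen. The four switchers may simply straddle the cutoff, as 0.05% of 50,000 CD4s is only 25 events.

Then I'll thaw two vials each from three donors on separate days, testing old against fresh antigen in duplicate. For the next batch, I'll fix rest and stimulation times, collect at least 100,000 CD4s, include a reference donor and call borderline results indeterminate.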